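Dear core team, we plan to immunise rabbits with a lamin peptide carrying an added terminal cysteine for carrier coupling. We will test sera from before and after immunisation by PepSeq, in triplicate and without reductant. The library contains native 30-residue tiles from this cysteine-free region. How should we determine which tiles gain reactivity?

An added residue outside a binding site catches our attention, because it can change a molecule's recovery and be mistaken for altered recognition. In PepSeq, a lone cysteine tends to lower enrichment rather than add avidity, possibly through disulfides, and other flanking edits can shift scores either way. For that to happen, however, the change must be in the barcoded peptide. Your cysteine is only on the immunogen, and each tile is identical in both assays.

Use the standard analysis. Convert counts to reads per million, bin peptides by buffer-only abundance, subtract each peptide's control mean, and calculate Z within bins. Then compare each tile with itself before and after immunisation, and report the reproducible increases.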